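Can the stuff that holds a specimen change what you see? Microbiologists who use dye to spot active ocean microbes get a brighter haze if they first set the cells in agarose, possibly because it traps dye. Dim cells go uncounted. Even humble scaffolding can join the measurement.

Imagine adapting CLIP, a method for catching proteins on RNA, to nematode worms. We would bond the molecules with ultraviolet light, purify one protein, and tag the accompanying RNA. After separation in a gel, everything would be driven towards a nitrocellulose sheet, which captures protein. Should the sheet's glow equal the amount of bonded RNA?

That depends on a solid ignoring loose, labelled molecules, and any that linger add light. The sheet is our agarose and loose RNA our dye, though they needn't stick for the same reason. This time the haze would be counted, making bonding look more plentiful.

In established CLIP experiments, unbonded RNA contributes about 8% of the glow, occasionally 20% or more, though it rarely changes the sequencing picture much. The amount depends on the product, and purer sheets can hold more. For worms, suspect an overestimate and check it. Run an equal batch that never saw ultraviolet light alongside. If the irradiated sample isn't about five times brighter or better, try both on another supplier's sheet and see whether the unwanted glow fades.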